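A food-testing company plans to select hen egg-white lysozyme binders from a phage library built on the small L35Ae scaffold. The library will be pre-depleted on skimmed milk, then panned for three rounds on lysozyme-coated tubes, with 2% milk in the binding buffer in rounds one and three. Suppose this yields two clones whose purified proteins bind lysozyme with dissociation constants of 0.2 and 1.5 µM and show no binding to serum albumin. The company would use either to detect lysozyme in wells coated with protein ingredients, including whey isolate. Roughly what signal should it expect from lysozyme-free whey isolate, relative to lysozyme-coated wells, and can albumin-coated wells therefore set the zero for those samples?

Your albumin result argues against general stickiness, but albumin is a minor part of whey isolate. Those wells will mostly carry β-lactoglobulin and α-lactalbumin, the latter a structural relative of lysozyme. Neither has been tested, so expecting a blank signal rests on trusting that the milk removed any clones that recognise them.

There is a reasonable case that it did. Two percent milk supplies these proteins at roughly ten to a few tens of micromolar, enough to compete for clones that bind their soluble forms well. Pre-depletion is less reassuring, since a milk-coated surface is dominated by casein and captures weak binders incompletely. Round two also had no competitor.

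However, milk could have been part of the target. Lysozyme is strongly positive at neutral pH and associates with acidic milk proteins, so the tubes may have displayed those proteins in two rounds, including the last. A clone recognising both could then be recovered, especially if it prefers the adsorbed, partly unfolded forms against which soluble milk competes poorly. Those are also the forms your assay wells will present. Three rounds yielding modest affinities give little assurance of a highly discriminating binding surface.

Would such binding matter? Whey proteins will cover almost the whole sample well, while contaminating lysozyme would occupy a tiny fraction. Even much weaker binding could therefore mimic contamination, and micromolar binding could approach your positive control. Choosing the 0.2 µM clone does not settle this, because tighter binding to lysozyme says little about binding to whey.

Do not use albumin wells to set the zero. There is a real, unproven risk that lysozyme-free whey gives substantial signal, even of the same order as lysozyme wells, and these data cannot support a reliable ratio. Set the zero for each clone with matched, verified lysozyme-free whey isolate, and confirm that lysozyme spiked into it at your reporting limit reads clearly above that blank.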